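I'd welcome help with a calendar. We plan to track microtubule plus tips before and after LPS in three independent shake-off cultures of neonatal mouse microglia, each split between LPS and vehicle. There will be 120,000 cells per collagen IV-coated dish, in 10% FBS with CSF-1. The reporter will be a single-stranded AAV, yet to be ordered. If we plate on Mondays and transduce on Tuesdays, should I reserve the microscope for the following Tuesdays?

Most people would ask first about variation between preparations, but splitting each culture between treatments covers that.

The longest interval in your calendar is the one with the least behind it. When a delay is taken from what a technique generally needs, it carries over assumptions from other reagents and other surroundings, and everything downstream inherits the error.

Your week presumably comes from the standing of microglia as poor AAV hosts, and of single-stranded genomes as slow starters. With a suitable capsid it may be more than three times too long. You would be stimulating cells eight days after plating, in a preparation best used within four.

Order the reporter in AAV-DJ under CBh. This ordinary catalogue capsid can give dim, consistent expression, well suited to comets, within two days in such cultures, with no detectable inflammatory marker induction. Use 5 × 10^4 genomes per cell, which is 6 µL per dish from a 10^12 genomes/mL stock.

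The effect is unexplained and other groups have had varying success, so give one preliminary culture to checking it. Try 2, 6 and 18 µL, count fluorescent cells, and take the lowest dose trackable in five-minute movies. Virus alone should leave Nos2, Ptgs2 and Il1b at untreated levels, while LPS should still raise them. If so, reserve Thursday of each plating week, with enough time for baseline movies and further ones about one and four hours after LPS.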